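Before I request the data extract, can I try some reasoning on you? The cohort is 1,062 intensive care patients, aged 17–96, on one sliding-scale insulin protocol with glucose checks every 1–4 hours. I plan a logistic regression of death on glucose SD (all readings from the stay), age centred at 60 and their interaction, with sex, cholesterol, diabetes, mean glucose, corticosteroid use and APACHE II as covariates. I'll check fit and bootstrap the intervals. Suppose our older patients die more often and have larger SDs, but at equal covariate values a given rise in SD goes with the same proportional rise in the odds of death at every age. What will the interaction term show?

The interaction coefficient asks whether the log-odds slope for SD changes with age. Higher mortality in older patients belongs to the age term, and their larger SDs simply place them further along the SD axis. Neither requires an interaction.

Hypoglycaemia deserves a thought, because it inflates SD and accompanies death, and older patients may have more of it. That could make SD partly a marker of hypoglycaemia, which matters for any causal reading. To produce an interaction, though, it would have to make the adjusted SD slope differ by age, and your supposition says that it doesn't. The same applies to differences in length of stay or sampling frequency, provided you mean the SD as recorded. Excluding hypoglycaemic patients would change the population and remove many of the most informative observations.

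The other possibility is curvature. Because age and SD are correlated, their product can absorb some of a nonlinear age or SD effect that you have modelled as a straight line. A sizeable false interaction would need both marked curvature and a fairly strong correlation. Age is likely to explain only a small part of the variation in SD, so I would expect little distortion, and spline terms during your fit checks would reveal it.

You should therefore see an interaction coefficient near zero, or an interaction odds ratio near 1, with a bootstrap interval that covers the null about 95% of the time. The SD coefficient gives the log odds ratio at age 60, which here applies at every age. The same rise in SD will still generally add more absolute risk in older patients. For example, an odds ratio of 1.5 takes a 10% risk to about 14%, but a 30% risk to about 39%. Predicted probability curves can thus diverge while the interaction is correctly null.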